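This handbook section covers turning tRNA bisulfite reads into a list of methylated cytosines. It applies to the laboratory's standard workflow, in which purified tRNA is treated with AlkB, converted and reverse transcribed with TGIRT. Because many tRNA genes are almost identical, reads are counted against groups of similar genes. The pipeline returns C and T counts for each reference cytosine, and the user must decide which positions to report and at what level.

1. **Prepare three libraries from each RNA sample: untreated, AlkB-only and AlkB-plus-bisulfite.** The first two show what the enzyme misreads without any conversion.

2. **Look up the candidate base in every expressed group member, and flag positions with both C and T.** This is the essential check. Modified uridines, notably acp3U at 20, 20a and 20b, resist AlkB and are often read as C. Pooling credits those reads to a neighbouring gene's cytosine. Greater depth, replication and unmodified spike-ins cannot detect this. Positions where all expressed members encode C are unaffected.

3. **Assign reads using other distinguishing positions, then estimate f, the C-encoding share, from the AlkB-only library.** The candidate base cannot serve as a marker, because misread U resembles the C variant. In converted reads, use differences that survive bisulfite.

4. **Measure e, the rate at which U-encoding members read as C without bisulfite.** It varies with enzyme and conditions. If members cannot be resolved, inspect groups with only U at that position. AlkB-resistant mismatches point to acp3U, whereas AlkB-sensitive mismatches at C point to m3C. One group can contain both.

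5. **Require retention in independently assigned C members, or pooled retention clearly above (1−f)·e.** The reason is that C/(C+T) ≈ f·m + (1−f)·e, where m is the resistant fraction of true cytosines. Simple division by f is valid only when e is negligible and otherwise inflates the false component.

6. **Review the location.** Positions 34, 38, 48–50 and 72 are established sites. Consecutive retained Cs elsewhere in stems suggest incomplete conversion, and trimming leading Ts can produce retention at the 5′ end.

7. **Exclude any mixed position 20 that does not pass.** Describe it as likely misincorporation at a modified uridine, probably acp3U. Avoid "modified cytosine", which asserts a base the molecule may never have contained. Chemical identification requires an independent method.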